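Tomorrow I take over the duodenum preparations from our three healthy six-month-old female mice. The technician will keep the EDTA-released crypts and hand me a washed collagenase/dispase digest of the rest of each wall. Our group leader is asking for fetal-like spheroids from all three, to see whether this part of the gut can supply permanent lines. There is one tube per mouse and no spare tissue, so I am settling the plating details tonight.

Cells from this adult digest form spheroids much more dependably when they attach to gel before being buried in it. Direct embedding works for only about a third of mice, and putting gel beneath the dome does not provide attachment.

I will therefore let a Matrigel bed harden, add my cells in liquid EGF/Noggin/R-spondin medium, and wait an hour at 37°C. Then I will ease off the medium, cover them with fresh Matrigel, and feed once it sets. The evidence is from a single laboratory, so any surplus cells will go into domes for comparison.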